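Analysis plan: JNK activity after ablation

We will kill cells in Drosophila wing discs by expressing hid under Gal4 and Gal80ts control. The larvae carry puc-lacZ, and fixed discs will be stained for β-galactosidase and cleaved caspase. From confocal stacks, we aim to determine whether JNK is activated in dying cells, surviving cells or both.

The primary analysis will use discs given 6 h at 30 °C followed by 6 h at 18 °C, when both populations can show the reporter. Discs fixed straight after the pulse will serve only for comparison, because puc-lacZ lags caspase activation by hours. We will avoid a 16 h pulse with recovery, which depletes the reporter in dying cells and makes survivors seem the only responders. These timings are provisional. If only survivors are labeled amid extensive death, we will shorten the pulse before calling dying cells JNK-negative.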